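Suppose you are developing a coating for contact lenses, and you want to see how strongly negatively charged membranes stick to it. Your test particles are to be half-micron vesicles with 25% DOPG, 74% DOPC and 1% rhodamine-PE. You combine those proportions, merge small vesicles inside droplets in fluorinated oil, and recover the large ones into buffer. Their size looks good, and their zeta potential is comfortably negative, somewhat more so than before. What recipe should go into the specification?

Readings like these arise because the lipids do not all survive the trip equally well. DOPC and the dye come through about a third as well as DOPG, possibly because they escape into the oil. Put in a quarter DOPG, and you may get out a half. Nor can you predict this from charge alone, since the dye is anionic too. You have to measure what is kept and work backward.

First, get fusion working. Take 5.4 mM lipid with 20 mM magnesium ions, and add two volumes of FC-40 containing 20 mM Krytox and 1.4% neutral fluorosurfactant by weight. Homogenize for three minutes at about 29,000 rpm, then release with perfluorooctanol. A peak under 200 nm suggests unfused vesicles, from too little Krytox and magnesium or too much lipid. At 13,000 rpm, use only about 3 mM lipid.

Now comes the step that matters most. Run this pilot and its starting mixture on LC-MS with internal standards. For each lipid, divide the standardized signal afterward by the signal before, then divide by the same ratio for DOPG. Call that r.

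Next, divide each target percentage by its r and rescale. With one third as our placeholder, DOPG stays at 25, DOPC becomes 222, and dye becomes 3. Those total 250, so you start with 10%, 88.8% and 1.2%.

That placeholder is thinly supported, and the correction is an extrapolation. So prepare 7%, 10% and 14% DOPG, and track yield, because less DOPG can mean fewer vesicles.

Finally, measure the finished compositions. Compare zeta potentials with extruded standards in the same buffer, remembering that leftover Krytox or magnesium can shift them. Don't quantify lipid by fluorescence against your starting vesicles, or you will undercount DOPG about threefold. Specify the recipe that actually delivers 25%, and recalibrate whenever lipids, surfactants or droplet size change.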